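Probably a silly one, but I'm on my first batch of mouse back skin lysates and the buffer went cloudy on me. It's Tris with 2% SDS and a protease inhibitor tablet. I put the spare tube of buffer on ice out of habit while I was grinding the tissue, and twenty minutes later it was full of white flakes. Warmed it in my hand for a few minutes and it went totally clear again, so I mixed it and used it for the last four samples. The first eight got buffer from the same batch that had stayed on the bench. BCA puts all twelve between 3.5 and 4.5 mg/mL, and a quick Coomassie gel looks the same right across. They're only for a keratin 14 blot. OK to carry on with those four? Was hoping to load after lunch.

Yes, carry on and load all twelve. The flakes were SDS, which precipitates on ice and redissolves unharmed on warming. You cleared and mixed the buffer before using it, and your BCA and Coomassie results show that those four extracted just as well as the rest.

Keep the buffer at room temperature from now on. If the lysates turn cloudy after chilling or thawing, warm them until clear and mix before pipetting. Keratin 14 is very abundant in skin, so 2 to 5 µg per lane is usually plenty. Start with a short exposure and look for it at about 50 kDa.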